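Dear colleague,

It is easy to read an unstained brain section as free of metal, since autometallography can reveal minute deposits. Yet mass spectrometry often finds silver or mercury in such tissue. The stain probably develops only certain inorganic forms, while the spectrometer counts the element however it is bound.

Genome searches can mislead too. A standard database may find no ail gene in Yersinia enterocolitica strains that carry it, while detecting a related species' copy perfectly well. Its reference is probably too dissimilar. Success with one variant, in either field, promises little about the rest, which brings me to your proposal.

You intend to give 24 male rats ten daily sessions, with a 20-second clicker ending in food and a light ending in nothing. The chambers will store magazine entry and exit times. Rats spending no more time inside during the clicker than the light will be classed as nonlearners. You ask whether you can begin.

Your criterion is the stain, and prolonged waiting is the deposit it develops. Rats that check more often or approach faster are the overlooked variants, so you risk rejecting real learners, however well the score works in their cagemates.

Please amend the analysis first. The same training yields different response styles, and a rat's clearest measure can change as sessions pass. Report entries, percentage time and reversed latency (cue length minus latency). Then standardise those trial values within each rat, pooling cues and sessions, and fit a separate principal component analysis for every animal. Add the first component, oriented toward approach, to your report, and reserve "nonlearner" for rats that discriminate on none of the four.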